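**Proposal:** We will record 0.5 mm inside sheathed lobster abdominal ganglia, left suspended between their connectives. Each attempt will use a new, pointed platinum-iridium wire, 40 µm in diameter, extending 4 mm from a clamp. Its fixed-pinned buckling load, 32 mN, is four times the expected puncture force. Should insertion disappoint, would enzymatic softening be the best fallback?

**Review:** Progressive blunting can be dismissed, since each wire is used once. However, the fourfold margin treats a hanging, convex body as a firm socket. If a socket can swing aside, the column seated in it behaves more like a flagpole loaded from above, and is up to eight times weaker.

On a suspended ganglion, this wire might thus manage only 4 mN against the 8 mN required. You would blame the sheath and expose the neurons to protease, perhaps needlessly. The evidence is limited to feline ganglia, where tip movement is the probable cause of similar failures, so lobster needs checking.

Please make the fixed-free case (effective length factor K = 2) the design baseline, even for pointed wires, with the safety factor applied on top. Clamping this wire 1.8 mm from its tip gives about 19 mN on that basis. Before resorting to enzymes, test that length repeatedly on suspended ganglia, recording force and video. A secured slab of gel could conceal the very movement in question.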